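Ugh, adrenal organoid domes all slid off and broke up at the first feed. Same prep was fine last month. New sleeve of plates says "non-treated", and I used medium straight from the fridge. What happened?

The cold medium is the likeliest culprit. Matrigel and similar gels soften again when chilled, so fridge-cold medium can loosen domes and break them apart. The plates may have added to it, since domes can grip untreated plastic less firmly, although plenty of labs use it successfully.

Next time, go back to last month's plate type and prewarm it at 37°C for at least an hour. Remove as much liquid from the pellet as you can, keeping the gel at 70% or more, and let the domes set for 20 to 30 minutes. Warm the medium to 37°C and run it slowly down the wall, and aspirate by pipette with the plate tilted.

To find out whether the new sleeve is usable, set a few cell-free domes on each plate type and feed them warm or cold the next day. If only the cold ones fail, the plates are fine. If they lift from the new plates even when fed warm, use tissue-culture-treated ones. If everything fails, try a fresh gel aliquot.

If you still have the pieces, the organoids are probably rescuable. Collect them in cold medium with a BSA-coated wide-bore tip, spin at 200 to 300 g for five minutes at 4°C, and re-embed in fresh gel. Give them a few days to recover before measuring any steroids.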